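A weak correlation between a DNA-based breeding prediction and cattle performance is easily read as a poor prediction. Yet if the analysis sets the prediction's residual noise to zero, any real noise, probably from pedigree and genotype errors, is counted as genetic variation and should dilute the correlation.

Likewise, a jagged free energy curve need not mean a rugged molecular landscape. When noise is pinned at sampling error alone, the fit shortens its smoothness scale to follow discrepancies that it cannot otherwise explain. Both estimates pay for an untested constraint elsewhere.

**Worked case**

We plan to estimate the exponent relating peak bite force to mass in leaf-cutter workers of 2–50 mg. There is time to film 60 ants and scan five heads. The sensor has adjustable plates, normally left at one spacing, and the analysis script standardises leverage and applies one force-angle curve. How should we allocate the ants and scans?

Allocation depends on what must be estimated. The script constrains the optimal angle as those analyses constrain noise, leaving the exponent to pay. If small workers favour wider angles, as seems likely in one species, it will overcorrect their wide bites and flatten the slope. Replication would merely make that error more precise.

The sample must therefore reveal whether the optimum changes with size, since a shared curve can reverse the proper correction. Form five classes, each with one scan and twelve ants within about 25% of the scanned ant's mass. Vary spacing within every class. Fit five optima, regress them on mass, and correct to peak with size-specific curves unless the data support a common optimum.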